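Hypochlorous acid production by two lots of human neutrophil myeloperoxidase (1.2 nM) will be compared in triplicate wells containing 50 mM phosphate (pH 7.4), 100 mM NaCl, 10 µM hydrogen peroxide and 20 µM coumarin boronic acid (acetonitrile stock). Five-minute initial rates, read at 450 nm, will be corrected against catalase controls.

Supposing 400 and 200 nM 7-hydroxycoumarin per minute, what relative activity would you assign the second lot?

The second lot has about 50% of the activity of the first under these conditions.

Both lots are tested at the same enzyme, substrate and probe concentrations, so their initial rates can be compared directly. Even the faster reaction converts only 2 µM probe in five minutes, a tenth of that supplied.

Hydrogen peroxide also oxidises boronates directly, and a catalase control would not correct for this because it removes the peroxide. To distort the comparison, though, that reaction would have to supply a sizeable part of the 200 nM per minute. Its rate constant is roughly 1.5 M⁻¹ s⁻¹, so 10 µM peroxide and 20 µM probe give approximately 0.3 nM per second, or 18 nM per minute, in both sets of wells. Subtracting this changes the ratio from 200/400 to about 182/382, or 0.48. That shift is comparable to ordinary pipetting variation, and the second lot can be reported as half as active.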